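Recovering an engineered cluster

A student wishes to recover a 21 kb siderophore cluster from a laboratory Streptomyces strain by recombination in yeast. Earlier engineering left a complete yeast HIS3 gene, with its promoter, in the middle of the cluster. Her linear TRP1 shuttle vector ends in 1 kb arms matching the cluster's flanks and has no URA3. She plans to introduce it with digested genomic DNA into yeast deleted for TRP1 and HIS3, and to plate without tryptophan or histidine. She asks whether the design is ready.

A hasty review would predict plates full of empty vector and wrongly send her back to rebuild it. That prediction applies when selection demands only the backbone marker. A vector closed by end joining then supports growth just as well as a true capture, and such empty circles usually predominate. The remedy in that setting is to place an entire ADH1 promoter-URA3 cassette between the long arms and to linearize between promoter and coding sequence. Reclosure then causes death on 5-fluoroorotic acid, whereas capture displaces the cassette.

Here, however, the target brings its own selectable marker. An empty circle supplies TRP1 but cannot support growth without histidine, so the plates already exclude it. Counter-selection would add construction work to remove a background that cannot form colonies.

The student should therefore proceed with her existing vector and double dropout medium. As with any capture, she should test colonies by PCR at both boundaries and an internal position, then examine the restriction pattern of the recovered plasmid, because the presence of HIS3 does not prove that the whole cluster is intact.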